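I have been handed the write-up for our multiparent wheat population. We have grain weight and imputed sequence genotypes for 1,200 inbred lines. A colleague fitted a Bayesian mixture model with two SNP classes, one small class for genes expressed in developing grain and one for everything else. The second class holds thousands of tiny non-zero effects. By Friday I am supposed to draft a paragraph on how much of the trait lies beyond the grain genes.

These lines carry long founder haplotypes, so outside SNPs can stand in for small causal effects inside. Even a complete annotation could leak hundreds or thousands of effects, and I need to know how many ours would.

I'll simulate phenotypes on our genotypes, matching heritability, sample size and classes. I'll put every causal variant inside, then move increasing fractions outside, refitting replicates each time. My paragraph will report every scenario that reproduces our counts. If all-inside does, the counts establish no outside contribution, although they don't prove the annotation complete.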